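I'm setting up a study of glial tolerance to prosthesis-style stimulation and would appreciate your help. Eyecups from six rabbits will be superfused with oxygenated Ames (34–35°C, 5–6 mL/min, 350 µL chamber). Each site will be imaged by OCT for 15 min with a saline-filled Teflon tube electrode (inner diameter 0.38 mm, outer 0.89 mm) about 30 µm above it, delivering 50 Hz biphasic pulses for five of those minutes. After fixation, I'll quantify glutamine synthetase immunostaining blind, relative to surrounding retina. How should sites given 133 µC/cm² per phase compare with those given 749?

Glutamine synthetase is a cytoplasmic enzyme of Müller cells, so healthy retina stains fairly evenly, while cells whose membranes are disrupted can lose it. Your tube concentrates current beneath its opening, and five minutes at 50 Hz delivers 15,000 pulses. At equal pulse width, 749 µC/cm² drives about 5.6 times the current density of 133, making membrane injury and swelling much more likely.

The tube also shelters the retina from flow, which raises the question of anoxia. However, the covered patch is only about 0.45 mm in radius, the gap remains open to diffusion, and the surrounding bath is replaced roughly 15 times a minute. Müller cells also rely heavily on glycolysis and store glycogen, so a local dip in oxygen for 15 minutes is very unlikely to strip them of this protein. Both doses share the same tube position and duration, so sheltering would not explain a difference between them.

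I would expect the 133 µC/cm² sites to stain much like surrounding retina, with a ratio near one and little change on OCT. The 749 µC/cm² sites will probably show a patch of reduced or disorganised staining centred under the lumen, with swelling and altered reflectivity on OCT. Your measurements will establish how large that loss is. Compare the doses within each rabbit, using n = 6, and read the difference as an effect of stimulation.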